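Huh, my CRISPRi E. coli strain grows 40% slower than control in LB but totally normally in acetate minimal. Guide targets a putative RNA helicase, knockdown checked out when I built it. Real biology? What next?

Quite plausibly real. Several E. coli RNA helicases help assemble ribosomes, which matters much more at LB growth rates than on acetate.

First, though, run RT-qPCR in both media, since repression may differ, especially if dCas9 is on a sugar-sensitive promoter. Then try a second, nonoverlapping guide against a nontargeting control with equal dCas9 induction, as some guides are toxic in themselves. Check for downstream genes too, because CRISPRi also silences the rest of an operon. Rescue with a guide-resistant copy is the best proof, and a Keio deletion, if available, is a quick cross-check.

If it holds, compare acetate, glucose and glucose plus casamino acids, and try LB at 20 to 25 °C. A defect that worsens with faster growth and with cold would justify a ribosome profile on a sucrose gradient.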